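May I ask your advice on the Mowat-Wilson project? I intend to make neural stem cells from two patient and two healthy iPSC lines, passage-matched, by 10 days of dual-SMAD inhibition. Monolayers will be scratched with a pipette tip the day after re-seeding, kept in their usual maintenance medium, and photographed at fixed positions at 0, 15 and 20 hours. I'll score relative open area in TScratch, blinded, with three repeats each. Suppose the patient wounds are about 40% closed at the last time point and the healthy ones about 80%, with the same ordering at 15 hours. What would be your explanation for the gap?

Let's put numbers on the gap. If a scratch is roughly 500 µm wide, each healthy edge advances about 200 µm and each patient edge about 100 µm, or 10 versus 5 µm per hour. Both are believable crawling speeds.

First we look at the medium, which usually contains mitogens, so division can help fill the wound. With a doubling time of roughly a day or more, that contribution is real. But to explain the whole gap, division would have to drive much of the closure and be considerably slower in the patient cells. Crowding at confluence restrains growth, and the window is short, so a modest difference in cycling is more likely to add to the gap than to create it.

Next comes the tip, which can scrape away coating along with cells. That could slow closure, but every line gets the same treatment. We would need systematically worse scraping in the patient wells, which is unlikely across repeated scratches. Poorer movement over the same scraped surface would still be a difference in the cells.

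Finally, we have re-seeding only a day earlier. Dissociation affects adhesion, and ROCK inhibitor, if used, alters motility. These treatments are also shared, and would mislead us mainly if patient cells attached poorly and started sparser. A deficit large enough to halve closure should be apparent in the time-zero photographs.

So my explanation is that the patient neural stem cells migrate less effectively. That fits Mowat-Wilson syndrome, in which one functional copy of ZEB2 is lost, because ZEB2 represses E-cadherin and helps cells loosen epithelial contacts and move. We can report impaired wound closure, most likely reflecting reduced migration. EdU labelling or live tracking would size any contribution from division, and correcting ZEB2 in a patient line would tie the defect to the gene.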